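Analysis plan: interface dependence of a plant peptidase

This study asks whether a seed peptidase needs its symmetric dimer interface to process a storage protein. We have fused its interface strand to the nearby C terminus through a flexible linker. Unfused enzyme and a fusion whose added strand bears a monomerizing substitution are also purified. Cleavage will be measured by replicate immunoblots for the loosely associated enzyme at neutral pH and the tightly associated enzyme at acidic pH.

Cleavage in these assays comes from enzyme that escapes capping by its tail. In a simple model, the uncapped fraction is 1/(1 + C/K), where C is the effective tail concentration and K is the untethered dissociation constant. For an illustrative C of 10 mM, even a K of 1 mM leaves only about a tenth uncapped. The substituted strand also faces an intact site, so we will classify it as a weakened competitor that may inhibit completely.

The negative control will be an additional fusion with a scrambled strand of identical composition, the same linker, and contact residues out of register. All four proteins will be compared at equal concentrations separately at each pH, since conditions that tighten the dimer may also tighten capping.

We will call the block specific wherever the native strand inhibits and the scramble matches unfused enzyme. Inhibition by the substituted strand will suggest residual binding without overturning that conclusion. Because this approach rests on one protein and one scramble, an inhibitory scramble will prompt a second scramble and a linker-only fusion. Conclusions will concern the interface, leaving its partner unidentified.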